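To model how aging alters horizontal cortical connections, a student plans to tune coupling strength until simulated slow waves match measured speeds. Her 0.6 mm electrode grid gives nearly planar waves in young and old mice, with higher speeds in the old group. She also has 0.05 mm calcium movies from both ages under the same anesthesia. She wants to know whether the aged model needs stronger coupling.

**Do these speeds justify stronger coupling?**

They do not yet. Sparse sampling blends differently directed arrival-time gradients, inflating speed, 1/‖∇T‖. Older cortex could have slower but more tortuous waves that merely register as faster.

**Doesn't their planarity rule that out?**

No, because the blending also erases the bends.

**What should she do before fitting?**

She should coarsen both groups' movies gradually to 0.6 mm, detecting waves and calculating speeds anew at each level. If the age ranking disappears or flips toward finer spacing, it cannot support stronger coupling.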